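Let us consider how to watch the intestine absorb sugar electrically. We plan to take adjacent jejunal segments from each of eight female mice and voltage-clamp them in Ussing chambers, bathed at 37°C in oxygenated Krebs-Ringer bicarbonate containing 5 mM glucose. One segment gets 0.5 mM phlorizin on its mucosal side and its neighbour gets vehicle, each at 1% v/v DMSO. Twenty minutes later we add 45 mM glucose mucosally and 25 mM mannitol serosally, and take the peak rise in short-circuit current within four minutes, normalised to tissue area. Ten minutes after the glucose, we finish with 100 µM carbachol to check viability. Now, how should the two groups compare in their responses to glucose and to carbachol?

We start with the source of the current: SGLT1 carries two sodium ions inward with each glucose. The chamber method was developed on frog skin, a tight, durable epithelium, whereas mouse jejunum is leaky, covered in villi and short-lived once mounted. Our run is short enough, but the other two properties deserve a look.

Leakiness matters because we add 45 mM sugar on one side and only 25 mM on the other. Across cation-selective junctions, that 20 mOsm difference produces a potential opposing the glucose signal. We might expect an offset of roughly ten to a few tens of µA/cm², probably less than the transport response of healthy jejunum. Both segments experience it, so it should lower both readings without changing their order.

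Next, could the 5 mM glucose already in the bath saturate SGLT1? It nearly would if the isolated transporter's submillimolar Km applied. However, villi and unstirred layers raise the apparent Km in intact tissue to several millimolar. Taking roughly 3 to 5 mM, we go from about 50 to 60% of capacity to over 90%, leaving room for a clear rise. Phlorizin binds on the order of a thousand times more tightly than glucose, so a hundredfold glucose excess should still leave most transport blocked.

We might also wonder whether DMSO harms the epithelium. It would have to suppress most transport to erase the comparison, and 1% for about half an hour is generally tolerated and is matched between segments.

So we expect a clear glucose-evoked rise with vehicle and a much smaller or absent one with phlorizin, perhaps even a slight dip, which using 45 mM mannitol would minimise. Phlorizin should also lower the baseline, so we measure from just before each addition. Serosal carbachol drives chloride secretion independently of SGLT1, so both groups should give broadly similar transient rises, supporting specific inhibition in viable tissue.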